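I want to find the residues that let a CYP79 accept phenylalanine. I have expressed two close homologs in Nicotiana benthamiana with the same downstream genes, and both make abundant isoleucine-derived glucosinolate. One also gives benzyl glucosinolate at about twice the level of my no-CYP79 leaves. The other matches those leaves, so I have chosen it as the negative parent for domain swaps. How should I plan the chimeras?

First establish that your negative parent is negative. A busy CYP79 can abolish the leaf's own benzyl production, so its whole peak could be real, and your swaps would be between two phenylalanine users.

This effect is thinly documented, so check it. Reinfiltrate both parents beside no-CYP79 leaves and CYP79D2, which uses valine and isoleucine, keeping pathway and strain doses identical. Compare unsubtracted values. If comparably active CYP79D2 removes the peak while your parent retains it, suspect weak activity. Confirm oxime formation in microsomes given only phenylalanine before building any chimeras.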